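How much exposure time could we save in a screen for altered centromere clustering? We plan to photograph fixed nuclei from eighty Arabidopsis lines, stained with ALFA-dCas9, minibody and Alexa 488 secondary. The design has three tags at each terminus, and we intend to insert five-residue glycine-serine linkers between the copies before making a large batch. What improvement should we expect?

Best answer: You're changing the gaps between binding sites while leaving their number alone. Large detectors may crowd each other on an array, but even if they do, a slightly wider gap needn't admit any more of them. In your case, short linkers between ALFA tags produce no measurable gain. Expect no saving, and a microscope booking that assumes one will run short.

Use the cloning effort to put six tags at each terminus. With your two antibody layers, signal is close to proportional to copy number from three through twelve, so that gives about twice the brightness of three at each. It should let you roughly halve the green exposure, which you can confirm on one slide. Stop at that design, because twelve at each terminus brings fainter labelling and higher background.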